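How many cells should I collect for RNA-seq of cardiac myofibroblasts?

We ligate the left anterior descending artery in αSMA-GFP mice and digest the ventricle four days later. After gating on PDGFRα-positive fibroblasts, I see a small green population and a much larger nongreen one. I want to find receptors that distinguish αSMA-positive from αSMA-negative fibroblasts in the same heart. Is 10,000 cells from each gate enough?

Cell number matters less than what your nongreen gate contains. At day 4, expect roughly nine in ten green cells to contain αSMA, but only about one in five αSMA-positive cells to be green, probably because the reporter lags. Most myofibroblasts will land in your control tube, however tightly you gate.

The evidence comes from one line, so co-stain your own day-4 fibroblasts for GFP and intracellular αSMA, with injured nontransgenic, uninjured and fluorescence-minus-one controls. Negative-gate contamination is p(1 − s) / (1 − ps/v), where p is the αSMA-positive fraction, s is the fraction of those showing GFP, and v is the fraction of green cells containing αSMA. If p is one half, expect nearly half your negatives to be myofibroblasts.

If that holds, sort fixed cells on αSMA antibody with RNase inhibitors present, exclude green cells from the negatives, and pilot the RNA quality. Alternatively, validate day 10, when both s and v should exceed 90%, although the biology differs. Either way, check αSMA protein and Acta2 RNA in both fractions before sequencing.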